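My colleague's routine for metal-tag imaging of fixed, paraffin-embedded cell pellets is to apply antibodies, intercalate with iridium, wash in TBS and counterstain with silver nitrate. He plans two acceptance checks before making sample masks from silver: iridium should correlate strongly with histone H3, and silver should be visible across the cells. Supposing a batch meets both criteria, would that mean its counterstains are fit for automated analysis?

Iridium and histone H3 correlate highly even when a section contains stain flakes, and silver still appears throughout the cells. Passing both checks would therefore not clear the batch. His sequence produces flakes containing silver and iridium together, probably by co-precipitation, and a silver mask can count them as sample.

The informative check is to overlay the silver and iridium images and look for flakes in both. Slides already stained need not be discarded, because the antibody patterns hold and iridium still carries nuclear information, albeit with flakes in that channel.

The main revision is to remove silver. He should normalise each good cytoplasmic and membrane channel to 0–1 over its 0.5th to 99.5th percentiles, average them, confirm sample coverage, and segment with a nuclear channel.

To keep silver, he would need four adjacent control sections: iridium alone, silver alone after TBS, and both stains separated by either TBS or thorough water washes. Water qualifies only if flakes form with TBS and vanish with water. Until then, I recommend approving only the silver-free routine.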